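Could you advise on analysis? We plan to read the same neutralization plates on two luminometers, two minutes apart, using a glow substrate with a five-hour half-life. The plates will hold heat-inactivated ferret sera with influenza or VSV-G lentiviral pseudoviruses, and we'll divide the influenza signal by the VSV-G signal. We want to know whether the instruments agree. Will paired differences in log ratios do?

Fading is the obvious worry, but two minutes costs that substrate under 1% of its light.

More interesting is that your denominator meets the sample. A reference suppressed by the sample inflates a ratio, and ferret sera can nonspecifically suppress VSV-G, even after heat and receptor-destroying enzyme. Someone reporting titers would underestimate them, and should validate another control, starting with RdPro.

To mislead you, however, that suppression would have to differ between the things being compared. Both instruments see the same wells, so any lost infectivity multiplies both ratios equally and drops out of their log difference.

Keep VSV-G and proceed. Plot each paired difference against the pair's mean, and report the average bias and limits of agreement.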